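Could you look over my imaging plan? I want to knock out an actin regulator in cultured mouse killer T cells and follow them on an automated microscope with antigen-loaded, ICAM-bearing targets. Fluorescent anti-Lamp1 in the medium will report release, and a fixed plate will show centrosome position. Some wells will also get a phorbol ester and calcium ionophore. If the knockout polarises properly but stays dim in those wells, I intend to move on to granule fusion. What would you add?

The usual reading treats anything the drugs cannot repair as a granule fault, but that skips target binding. In these cells, PMA plus A23187 turns on CD69 strongly while releasing little Lamp1. Strong release still takes antigen and LFA-1 engagement. Polarisation will not protect you, since cells without talin position their centrosomes normally yet bind targets poorly and resist rescue.

The size of the drug response varies from lab to lab, so measure yours. Plate control and knockout cells with medium, drugs, targets, and drugs plus targets. Duplicate everything with LFA-1-blocking and isotype antibodies, and read Lamp1 and CD69 at 90 minutes. Score all T cells, including those without a partner.

If drugs alone bring controls close to maximum and the knockout stays dim, go ahead with the granule work. If targets add much more, label the two cell types differently and measure the fraction of T cells in conjugates, using blockade as your reference. Should that fraction fall, follow adhesion first, allowing for an additional granule fault. Should it hold, examine local TCR signalling and integrin pulling alongside delivery and fusion.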